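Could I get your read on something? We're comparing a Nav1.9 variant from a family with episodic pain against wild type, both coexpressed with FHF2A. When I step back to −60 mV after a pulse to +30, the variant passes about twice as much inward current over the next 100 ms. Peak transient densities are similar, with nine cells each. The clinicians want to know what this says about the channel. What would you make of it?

It looks like a gain of function, which would fit the family's pain. Extra sodium current at −60 mV, near a nociceptor's resting potential, should bring the neuron closer to firing. I wouldn't call it increased resurgent current yet, because Nav1.9 opens at that voltage anyway.

There are three main explanations, likeliest first:

- The variant may have more sustained current, because it activates at more negative voltages or inactivates less. This is probably window current, which builds over tens of milliseconds after repolarization and needs no FHF. The variant should then also pass more current on a direct step to −60 mV.
- It may close more slowly, giving a prolonged tail that decays from the start. Both this and shifted activation are known in painful Nav1.9 variants.
- It may produce more FHF2A-dependent resurgent current. Expect a hump that peaks at about 2 ms, mostly fades by 25 ms and disappears without FHF2A. It is largest near −85 mV and small at −60, so is unlikely to explain your doubling.

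Start by overlaying your existing traces, normalized to transient peak. Compare the first 10 ms and the late current separately, with confidence intervals, since nine cells each gives only a rough estimate of the doubling. Take your baseline at the holding potential, as zeroing on the end of the step removes real current.

Next, hold at −120 mV and step to −60 mV with and without the +30 mV prepulse in each cell. Add activation and inactivation curves, to see whether late current tracks their overlap, and tails from −120 to −80 mV, then repeat both constructs without FHF2A. Match the time after break-in, because Nav1.9 gating drifts, particularly with fluoride internals. If the components won't separate, report it as increased current during repolarization. Current clamp in transfected DRG neurons would test whether it changes firing.

For the clinicians, I'd write: "In cultured cells, the variant passes about twice as much current near resting voltage after a depolarization. This suggests an overactive channel, consistent with familial episodic pain. The finding is preliminary, needs weighing alongside segregation and population frequency, and does not yet point to a particular treatment."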